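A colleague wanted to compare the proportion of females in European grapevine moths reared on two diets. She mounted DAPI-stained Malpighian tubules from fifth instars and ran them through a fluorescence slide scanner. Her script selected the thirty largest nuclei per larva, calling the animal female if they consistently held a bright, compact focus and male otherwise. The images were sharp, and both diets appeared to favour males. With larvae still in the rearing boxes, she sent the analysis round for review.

The male calls are not yet supported. The focus is sex chromatin, formed from copies of the W chromosome, and the script seeks it in the least dependable nuclei. Female *Lobesia botrana* display it clearly as third instars, but in highly polyploid fifth-instar nuclei it can be minute or missing. A scanner cannot detect a compact body that is not there, so the male excess could consist of misread females. Switching to adults would also trouble this script, because their body is fragmented.

I recommend relabelling the existing negatives as undetermined and keeping them in the totals. Since the diets might affect survival late in development, sex the remaining fifth instars by their testes or ovaries, or rear them and sex the pupae. For future scanner runs, use third instars, and first confirm that independently sexed females of that stage reliably score positive.

Rerunning the stored images on smaller nuclei may recover some females. That remedy is untested, however, and larvae that stay negative still cannot be entered as males.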